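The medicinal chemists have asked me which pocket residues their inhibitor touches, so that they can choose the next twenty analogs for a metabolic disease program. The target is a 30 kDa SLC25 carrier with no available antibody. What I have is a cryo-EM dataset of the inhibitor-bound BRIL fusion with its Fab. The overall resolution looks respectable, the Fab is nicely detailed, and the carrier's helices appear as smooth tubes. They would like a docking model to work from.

I cannot assign contacts from tubes, and docking would hand the chemists guessed side chains. The sharp Fab suggests that the carrier moves at the BRIL junctions, which more particles are unlikely to cure. I need a stiffer attachment first.

I will borrow the nanobody epitope between helices 4 and 5 of uncoupling protein 1, provided our corresponding loop is similar in length, poorly conserved and unnecessary for function. After superposition, I will exchange about 20 residues, splicing in register where the backbones agree, without linkers, and match the surrounding support and contact residues to the donor. The nanobody needs TC-Nb4's Fab-contacting framework residues, with its antigen contacts retained. Then I can add NabFab and the anti-Fab elbow nanobody, confirm that all four proteins coelute, and freeze with inhibitor.

This approach has little track record, so I will compare expression, transport and inhibition with wild type, and check the overall conformation against our coarse map. The chemists get a contact list once pocket side chains and inhibitor are resolved, with the grafted loop marked as non-native.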